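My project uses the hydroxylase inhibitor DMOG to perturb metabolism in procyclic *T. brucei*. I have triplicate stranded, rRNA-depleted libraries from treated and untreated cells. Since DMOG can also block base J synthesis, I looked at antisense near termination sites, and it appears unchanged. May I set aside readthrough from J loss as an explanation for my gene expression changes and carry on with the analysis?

Your cells are procyclic, so they have no base J to lose, and you can set that explanation aside. In bloodstream forms, flat tracks would be inconclusive. Depleted libraries detect broad H4v-dependent increases, but carry about 10–100 times more baseline antisense and miss the J-dependent peaks, so you would add poly(A)-selected libraries. Here, there is no J loss for them to uncover. Continue with your existing data, counting sense reads per gene and testing treated against untreated cultures as usual. Give the life-cycle stage as your reason for excluding J.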